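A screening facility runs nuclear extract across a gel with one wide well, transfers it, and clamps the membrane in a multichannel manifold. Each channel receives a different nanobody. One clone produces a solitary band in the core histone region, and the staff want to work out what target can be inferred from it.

Begin with what generates signal. Electrophoresis sorts chains by mobility, so a position x holds every protein that traveled that far. Let A(x) and B(x) be the local molar amounts of H2A and H2B.

For an epitope contained in H2A, signal follows A(x), giving one band.

Now suppose that removing SDS lets a fraction f of the possible pairs form. The amount of dimer is D(x) = f × min[A(x), B(x)]. A dimer-specific nanobody follows D(x), which also gives one band wherever the profiles overlap. Appearance cannot distinguish these cases.

To separate them, set B to zero while holding A fixed. The first signal survives and the second vanishes. Hence, under unchanged running conditions, blot H2A, H2B and both together at matched loads, and do the same for H3 and H4. The mixed lane is essential because blanks alone could also suggest a modification or another protein.

Two confirmations follow. Overlaying soluble H2B on blotted H2A, or the reverse, should create signal where buffer does not. ELISA should detect assembled dimer and neither monomer.

Without overlap, D is zero, so widely separated partners require overlay or native assays. Reassociation remains the likely explanation, with evidence from just one nanobody.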